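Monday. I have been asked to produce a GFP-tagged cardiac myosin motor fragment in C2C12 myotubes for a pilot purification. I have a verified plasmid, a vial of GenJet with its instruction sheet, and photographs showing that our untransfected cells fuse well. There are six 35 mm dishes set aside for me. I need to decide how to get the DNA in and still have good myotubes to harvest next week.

Yield here depends on the cells fusing after transfection. The sheet's suspension procedure impairs fusion and gives little protein, so I will leave my myoblasts attached.

At about 95% confluence, I will replace each dish's medium with 200 µL serum-free DMEM and add complexes formed for 15 minutes from 2 µg DNA and 8 µL GenJet in another 200 µL. After 20 minutes at 37°C, I will add 2 mL growth medium, then switch to differentiation medium 3.5 hours later. That interval is workable, though not proven best.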